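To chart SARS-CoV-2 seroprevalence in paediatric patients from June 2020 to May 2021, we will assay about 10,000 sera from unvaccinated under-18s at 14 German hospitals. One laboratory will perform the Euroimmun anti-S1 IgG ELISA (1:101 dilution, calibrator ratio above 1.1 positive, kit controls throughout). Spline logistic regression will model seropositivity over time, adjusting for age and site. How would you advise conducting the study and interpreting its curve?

Ten thousand sera over twelve months give about 830 a month. At an illustrative prevalence of 1%, that means eight true positives, while a false-positive rate of roughly 0.5 to 1% adds another four to eight. At 10%, the same background sits beside about 80 true positives. Imperfect specificity therefore matters for the early level and early age comparisons, but cannot create a rise of that size.

Timing is the next consideration. IgG takes roughly two to three weeks to appear, which is short against a winter wave lasting months. It also wanes, but anti-spike IgG generally persists for many months in children, and most infections will have occurred within about six months of the study's end. Even if a third of a 1% first-wave group became negative, only about 0.3 percentage points would be lost.

Maternal IgG can make uninfected infants positive, but it largely clears within about six months. If such infants formed 5% of the sample and a tenth carried maternal antibody by spring, they would add roughly half a point. Repeating the analysis without them is sufficient.

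The study can proceed as designed. Recruitment should be steady across sites and independent of diagnosis, with each child counted once and recent immunoglobulin recipients excluded. Kit lots should be bridged with shared sera, borderline ratios of 0.8 to 1.1 handled by a fixed rule, and specificity estimated from age-matched pre-pandemic sera. A spline with about three to five degrees of freedom, standardised to a fixed age and site mix, should be reported with and without correction for test performance. The likely curve is low and flat through summer 2020, then climbs through winter and spring to something of the order of 10%. It represents antibody prevalence among hospital attendees, lagging infection by a few weeks and somewhat understating cumulative infection by the end.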